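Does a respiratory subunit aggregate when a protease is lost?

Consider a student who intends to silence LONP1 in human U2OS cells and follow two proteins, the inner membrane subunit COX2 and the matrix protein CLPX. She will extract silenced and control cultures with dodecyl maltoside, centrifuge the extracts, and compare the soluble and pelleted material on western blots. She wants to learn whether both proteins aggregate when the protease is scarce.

A quick experiment would find both proteins in the pellet and wrongly treat them as equally insoluble. In LONP1-depleted human cells, sonicating the extract reduces pelleted COX2, while CLPX, like TID1, stays insoluble. The student must therefore sonicate before she centrifuges.

She begins by extracting both cultures in 1.5% dodecyl maltoside for 30 minutes on ice. She leaves one portion of each alone and gives the other eight 5-second pulses, still in detergent and on ice. All portions are spun at 20,000 × g for 20 minutes at 4°C, and the supernatants are collected. After two washes in PBS, each pellet is dissolved for an hour in 8 M urea with 1% SDS, in the volume of lysate from which it came. She blots equal volumes and calculates:

Insoluble share = pellet/(pellet + supernatant)

Total COX2 is reported separately, because depletion also lowers its abundance.

The deciding comparison is between sonicated knockdown and sonicated control. Suppose a protein's share were 0.5 against a control value of 0.1 without sonication, but 0.1 in both with it. An apparent excess of 0.4 would have vanished, leaving no evidence of strong insolubility.

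CLPX serves as her check on the treatment. It should remain in the knockdown pellet, and lower power is the first thing to try if it does not.

Why COX2 is released remains unsettled. The pulses may complete the extraction of membranes, or they may break true aggregates into pieces too small to sediment. Calling the released protein unaggregated would first require ultracentrifugation or a native gel of the supernatant.

She should describe any excess that persists as strongly insoluble, consistent with aggregation, and the released COX2 as detergent-insoluble but sonication-sensitive.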